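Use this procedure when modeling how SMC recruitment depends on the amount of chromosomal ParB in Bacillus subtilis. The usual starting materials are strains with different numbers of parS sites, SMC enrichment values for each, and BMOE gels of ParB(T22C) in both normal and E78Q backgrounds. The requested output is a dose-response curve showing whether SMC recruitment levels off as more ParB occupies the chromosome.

1. Keep dimer fractions off the horizontal axis, since any error there distorts the curve. Normal ParB barely cross-links even with all sites present, apparently because much of the bound protein is open. E78Q closes largely without parS. Either would squeeze different occupancies into a narrow range.
2. Perform anti-ParB ChIP-qPCR in the hydrolysis-proficient strains used for the SMC measurements, because blocking hydrolysis changes ParB distribution. Measure recovery relative to input at every site, its flanks and a distant locus, with a strain lacking parS as baseline.
3. Obtain totals by ChIP-seq, ideally with a spike-in. Subtract background and sum across entire enriched regions, setting windows from the profiles, since peak height mixes amount with spreading.
4. Check the strain order by imaging the fraction of fluorescent ParB in foci, which does not depend on immunoprecipitation.
5. Plot SMC enrichment against these totals, labeled as relative occupancy, and look for a plateau. Measure every strain, because no calibration converts intermediate site numbers into occupancy.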